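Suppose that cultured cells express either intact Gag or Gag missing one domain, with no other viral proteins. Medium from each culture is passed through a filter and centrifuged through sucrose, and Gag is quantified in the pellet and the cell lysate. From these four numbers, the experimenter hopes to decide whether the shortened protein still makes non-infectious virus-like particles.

Start with what the preparation selects. The filter admits anything small enough, and centrifugation collects anything that sediments through sucrose. Therefore:

Pellet signal = Gag in particles + Gag in other sedimenting material.

The second term probably includes aggregates on shed membrane, although its origin is unproven. Now correct for expression:

Relative release = 100 × (mutant pellet/lysate) / (intact pellet/lysate).

This rescales the sum without separating its terms. A high value, or a heavy Coomassie band, is thus compatible with a first term of zero.

The terms differ in structure, so separating them requires electron microscopy. Fix producer cells from independent transfections at about 48 hours and examine thin sections. Intact Gag supplies the reference of dense spheres near 100 nm, and empty vector supplies the background.

A band accompanied by spherical buds and free particles supports the first term. A band accompanied only by wide membrane patches points to the second. Because sections sample little material, check that outcome by imaging the pellet. It follows that a domain can be declared dispensable only once particles have been seen.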